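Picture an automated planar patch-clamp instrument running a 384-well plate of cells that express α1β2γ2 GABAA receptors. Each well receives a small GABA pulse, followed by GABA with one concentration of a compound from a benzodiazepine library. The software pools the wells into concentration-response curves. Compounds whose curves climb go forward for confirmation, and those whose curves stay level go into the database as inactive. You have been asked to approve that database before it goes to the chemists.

Before you sign, book another plate for the level curves. Every well measures a net current, so a compound that potentiates at the benzodiazepine site and inhibits somewhere else can look just like vehicle. Confirming only the hits will never find it. Be particularly suspicious of a 4′ halogen on the pendant phenyl ring.

Lay out each flat or inhibitory compound from about 1 to 3000 nM, with and without 3 µM flumazenil. Pre-apply the drugs, use EC10 GABA, and include wells showing that flumazenil abolishes diazepam's effect.

Now watch your denominators. Without antagonist, divide by the current from GABA alone. With antagonist, divide by the current from GABA plus flumazenil. Correct both against time-matched wells for rundown, and do at least four independent runs.

Does the second ratio fall with concentration, to a plateau whose confidence interval excludes 1? If the first stayed level, flumazenil has unmasked inhibition, consistent with opposing actions. I say "consistent with" because the evidence for cancellation is limited. You can check it on receptors without a working benzodiazepine site, where the compound alone should inhibit.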